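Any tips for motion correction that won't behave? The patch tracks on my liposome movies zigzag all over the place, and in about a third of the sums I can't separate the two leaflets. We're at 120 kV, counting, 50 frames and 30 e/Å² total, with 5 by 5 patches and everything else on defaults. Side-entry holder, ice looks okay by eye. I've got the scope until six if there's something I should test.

Most likely the patches are fitting noise. At 0.6 e/Å² per frame, a twenty-fifth of a liposome image has very little to align on, and the false shifts can blur the bilayer. I'd work in this order, starting the reprocessing now so it runs while you use the scope.

1. Realign ten bad movies and a few good ones using whole-frame correction only. Group frames in fours, raise the alignment B factor to about 500 to 1,000, and confirm the voltage, pixel size and dose. If the leaflets sharpen, you have your answer. Try 3 by 3 patches afterwards, keeping them only if they improve the sums.

2. Test the holder by recording a few movies on carbon, where there is plenty of signal. Smooth tracks there point back to noise, while patches zigzagging together, or Thon rings fading in one direction, suggest real movement. Check for bubbling nitrogen and anything touching the dewar or pulling on the holder. Allow 20 to 30 minutes after filling and about 30 seconds after stage moves.

3. Compare the fitted defocus of good and bad sums. The leaflets are only 35 to 40 Å apart, and at 120 kV the first CTF zero reaches that spacing at around 4 µm. If the bad sums are the furthest from focus, collect at 1 to 2 µm underfocus.

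4. Sum a few dozen movies without alignment. Stripes or hot pixels that survive gain correction can mislead the alignment, so take a fresh gain reference if you see them.

Before six, collect about 20 movies at 1.5 µm underfocus with the longer settling time, choosing thin ice with plenty of liposomes. Include some carbon edge in each, which helps both alignment and charging, and save the ungrouped frames.

If patches still misbehave, use whole-frame alignment with dose weighting, dropping the first two or three frames if they jump. That is usually enough to separate leaflets.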